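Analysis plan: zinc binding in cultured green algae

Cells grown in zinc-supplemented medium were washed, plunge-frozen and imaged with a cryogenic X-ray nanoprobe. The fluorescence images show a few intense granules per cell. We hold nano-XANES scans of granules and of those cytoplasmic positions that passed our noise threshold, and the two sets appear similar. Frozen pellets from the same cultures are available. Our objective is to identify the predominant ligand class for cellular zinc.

A focused beam yields an interpretable spectrum only where it meets enough metal. The accepted cytoplasmic positions may therefore be moderately enriched, and their resemblance to granules cannot characterize the dilute cell volume, which may contain most of the zinc. Further positions passing the same threshold would share this bias.

1. The primary comparison will be granules against bulk. We will collect broad-beam XANES from washed pellets, kept frozen to limit mixing between compartments. All whole-cell conclusions will rest on this measurement.

2. Each nanoprobe position will be classed as high, moderate or low loading from the thickness-corrected intensity histogram. We will sum many weak scans to fill gaps at the low end.

3. Coverage, w, will be the background-subtracted counts from pixels in the sampled intensity range divided by the total in representative images. A species with fraction f in that range obeys f_bulk = w × f + (1 − w) × f_rest, from which we will estimate its fraction in the unsampled zinc.

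4. Both datasets will share standards and energy calibration. Zinc histidine will be distinguished from zinc malate by its lower, broader white line and an edge about 1 eV lower. EXAFS will check for tetrahedral (about 1.96–2.03 Å) or octahedral (about 2.06–2.12 Å) Zn–O/N distances. Any malate component will be taken to include possible citrate or hydrated zinc.

5. The pellet spectrum will be fitted as a mixture of nanoprobe spectra. A match will support treating our positions as representative, while a mismatch will prompt a search for an overlooked pool or a preparation artifact. The evidence behind this concern is limited and comes from leaves, so we assume no particular outcome.

If pellet spectra cannot be obtained, we will report local speciation and loading, bound f_bulk between w × f and w × f + 1 − w, and declare whole-cell speciation undetermined.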